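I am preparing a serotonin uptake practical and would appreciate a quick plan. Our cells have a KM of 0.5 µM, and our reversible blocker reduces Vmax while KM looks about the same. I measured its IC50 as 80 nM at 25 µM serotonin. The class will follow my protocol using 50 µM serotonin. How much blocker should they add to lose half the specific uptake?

Use 80 nM. Reusing an IC50 becomes risky when serotonin rises from below KM to above it, because transporters accumulate facing inward and blockers favoring that state gain potency, even when KM looks unchanged.

Your concentrations are already 50 and 100 times KM. Saturation, [S]/(KM + [S]), only moves from 98% to 99%, leaving essentially the same conformations available to the blocker. Your measured value therefore carries over. Have the class keep your preincubation time, measure during linear uptake and subtract nonspecific uptake at 50 µM as usual.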